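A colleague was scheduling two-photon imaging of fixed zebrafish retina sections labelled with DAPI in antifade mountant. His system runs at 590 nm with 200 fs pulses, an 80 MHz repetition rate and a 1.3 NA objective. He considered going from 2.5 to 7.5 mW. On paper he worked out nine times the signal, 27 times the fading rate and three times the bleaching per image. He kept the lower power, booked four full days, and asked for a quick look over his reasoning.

The arithmetic is correct, but the decision depends on a cubic bleaching exponent that he never measured. Such exponents vary between dyes. For mounted DAPI at settings like his, a better starting range is above 1 and up to 2. His signal estimate is also generous, as an exponent of about 1.7 is more likely.

He should multiply the fading rate by 3^b, giving 3–9, and divide by the signal gain of about 6.5. Each image with the same photon count then costs around half to 1.4 times the present bleaching. Even at the cautious end, he may be giving up a large time saving to protect very little dye.

That range is calculated from sparse evidence, and 7.5 mW may already bring some saturation, which raises the cost. Before rebooking, he should image unexposed retina at 2.5, 5 and 7.5 mW. At each power he should divide the initial fractional loss per frame by the signal per frame. He can take the fastest setting with a tolerable ratio, provided images at matched counts show intact nuclei and unchanged measurements.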